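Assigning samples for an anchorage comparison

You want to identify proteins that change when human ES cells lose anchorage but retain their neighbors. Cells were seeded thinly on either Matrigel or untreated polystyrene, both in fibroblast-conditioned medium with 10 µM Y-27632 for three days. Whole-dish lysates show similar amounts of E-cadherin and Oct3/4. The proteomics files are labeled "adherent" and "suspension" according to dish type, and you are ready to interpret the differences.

Look at the floor of a matching untreated dish before accepting the "suspension" label. Under these conditions, expect attached cells that self-renew mostly without neighbors. The samples may therefore have kept anchorage and lost cell contact, which reverses the intended comparison.

The cause is the combination of drug, medium and surface. ROCK sustains junctions by keeping myosin II active. Continuous inhibition loosens them, and in conditioned medium it also lets cells grip untreated plastic. On Matrigel, colonies survive the same dose. Equal E-cadherin bands offer no reassurance, because junctions can disappear with no fall in total protein.

To establish what was sampled, work through these steps.

1. Recreate both conditions using trypsin-EDTA and about 10,000 cells/cm², with inhibitor throughout. Include your original density if it differed.

2. On days 2–3, rock each dish gently under the microscope and count attached and floating cells separately. Do this even if the explanation seems convincing, since it rests on qualitative attachment observations from one laboratory.

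3. Stain for Oct3/4 and E-cadherin. Among Oct3/4-positive cells, calculate the proportion with linear E-cadherin along a shared border. Use about 50–100 cells in at least five areas and three independent experiments. A much lower proportion than on Matrigel confirms dispersal.

4. Check Nanog, three-germ-layer potential and colony regrowth on drug-free Matrigel before attributing any protein changes to differentiation. Split cultures held for these checks every 3–4 days.

5. If dispersal is confirmed, relabel the files as colonies on Matrigel and dispersed cells on plastic. State that substrate and contact both differ, so neither effect is isolated.

6. Design a new suspension condition and verify it visually. Using mTeSR on untreated plastic prevents attachment, but requires a medium-matched control. Ultra-low-attachment coatings need their own pilot. The embryoid body recipe introduces differentiation and would answer another question.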